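A yeast geneticist would assume that repairing the broken BUD4 gene of strain W303 just makes division easier to film. But I read that a mutation which fully rescues a division defect in the original strain can fall short in the repaired one. Nobody knows why.

Likewise, E. coli K-12 makes no O-antigen, a surface sugar, so it seems a blank host for attaching foreign sugars to proteins. Its leftover O-antigen genes can still leave most of the protein bare, possibly by diverting precursors. Both hosts are taking part in the experiment. Now for my own job.

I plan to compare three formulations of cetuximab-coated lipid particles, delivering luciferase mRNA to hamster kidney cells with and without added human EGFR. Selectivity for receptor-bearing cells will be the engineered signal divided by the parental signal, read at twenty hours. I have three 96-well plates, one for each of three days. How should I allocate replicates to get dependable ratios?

My denominator comes from a host that I haven't checked for the function I'm measuring. As with the yeast and the bacterium, whatever it contributes will recur in every replicate. My equivalent of the leftover genes is hamster EGFR. If it admits particles, I'll understate selectivity, most severely for the cleanest formulation.

Cetuximab's failure to bind mouse EGFR is no guarantee for hamsters. Their kidney cells can stain for EGFR and give blockable delivery at about a hundredth of the engineered level, probably through their own receptor. My particles may differ, but that much could dominate a denominator.

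So each plate gets both lines and all three formulations, blocked and unblocked, in quadruplicate: 48 wells, plus vehicle and isotype controls. I'll titrate free cetuximab to a plateau, add it an hour early and leave it in. I'll report unblocked over blocked signal within each line, after subtracting vehicle.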